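A block of brain cleared of lipids with detergent can swell to three times its volume. Its MRI contrast nearly disappears, but blaming lipids alone probably overstates their share, since everything left has been diluted. A treatment named for one removal can cause other losses.

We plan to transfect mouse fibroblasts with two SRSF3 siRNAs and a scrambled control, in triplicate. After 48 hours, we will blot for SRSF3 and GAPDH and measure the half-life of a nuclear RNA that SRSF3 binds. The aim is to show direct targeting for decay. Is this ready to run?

Only the intended loss is being verified, so anything that disappears with it will be silently counted in its effect.

- Detergent corresponds to the siRNA.
- Lipid corresponds to SRSF3 bound to the transcript.
- Dilution corresponds to any weakening of nuclear decay overall.

A longer half-life could therefore make direct targeting look more important than it is.

The blot needs extending first. In HeLa cells, SRSF3 knockdown brings down the exosome adaptor NEXT, which may stabilize even bound transcripts indirectly. To learn whether fibroblasts share this problem, probe for its subunits RBM7, ZCCHC8 and MTR4 against diluted control lysate, and assay a known NEXT substrate. Unless all are unchanged, include impaired decay machinery in your interpretation.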